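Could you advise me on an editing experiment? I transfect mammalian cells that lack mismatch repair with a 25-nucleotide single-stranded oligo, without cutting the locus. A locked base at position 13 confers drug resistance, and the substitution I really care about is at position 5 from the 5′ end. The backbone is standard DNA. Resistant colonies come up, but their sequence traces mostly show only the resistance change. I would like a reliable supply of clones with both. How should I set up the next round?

Reorder the oligo with three phosphorothioate linkages directly 3′ of your substitution, at 5–6, 6–7 and 7–8, and change nothing else. The 5′ arm seems to be severed internally once annealed, and any cut between your two changes discards the outer one. Placement decides the outcome. Expect roughly nine in ten colonies to keep it with this block, about half with the block three bases further in, and no benefit from terminal protection. Those expectations rest on a single reporter, so sequence colonies from old and new oligos side by side.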